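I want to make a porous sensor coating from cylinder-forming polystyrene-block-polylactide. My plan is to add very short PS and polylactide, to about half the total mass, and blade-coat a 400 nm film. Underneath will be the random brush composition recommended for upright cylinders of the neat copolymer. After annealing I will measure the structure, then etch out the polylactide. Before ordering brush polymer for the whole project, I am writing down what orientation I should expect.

I can't count on upright cylinders. The recommendation describes neat copolymer, and half my film will be something else. In electrosprayed PS-b-PMMA about 300 nm thick, with a similar load of very short homopolymer, well-ordered cylinders lie flat on a brush that the usual rule says should stand them up. My chemistry and coating method differ, so for me that is a risk to check. Even in PS-b-PMMA, blending is only a possible cause. Short chains might gather at the substrate and alter its preference, or might just let the film reach an arrangement the surfaces already favor.

First, I'll graft a few small chips from one batch of brush. I'll coat one with my real blend and give it my intended anneal.

Second, I'll collect grazing-incidence X-ray scattering and take SEM images of the top and a cleaved edge. This matters most, since the sensor needs channels all the way down and a top view can't show them.

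Third, to learn whether blending affects orientation, I'll coat a neat film and a cylinder-forming blend with 50% homopolymer, using equal masses of the two. Brush, thickness and coating method will match. I'll anneal them together until the neat film orders. That probably means longer or hotter, within what polylactide tolerates.

Fourth, I'll image both tops and edges. Standing neat cylinders beside flat blend cylinders would mean that blending changes the preference. If both lie flat, my surfaces or process already favor that. If both stand, the usual rule holds under those conditions. A neat film still random below its surface would give no verdict. Temperature can itself change orientation, so I'll attach the conclusion to that anneal.

For now I'll buy only a small amount of brush. The full order goes in when my own blend, with its working anneal, stands upright from bottom to top.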